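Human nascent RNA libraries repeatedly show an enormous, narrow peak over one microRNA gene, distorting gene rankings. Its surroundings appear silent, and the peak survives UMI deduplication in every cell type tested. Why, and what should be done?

Most likely, reads from hundreds of ribosomal DNA (rDNA) copies are being assigned to one rDNA-like locus, because older assemblies omit most of the repeats. MIR3648, MIR3687 and MIR663A are familiar examples. Only the matching stretch attracts reads, and UMIs cannot remove them because they are distinct molecules.

- Align the peak reads to the complete human rDNA repeat, including the intergenic spacer, where a short transcript spans the miR-1275 and miR-6724 sequences. If they don't match, try tRNAs, snRNAs, 7SK, 7SL and Y RNAs.
- Filter against the matching sequence before genome alignment, or use an rDNA-aware reference. Mapping quality alone can mislead when the true source is missing from the assembly.
- Mask the interval, including within any overlapping gene, then redo normalisation and rankings. This also works if remapping is impractical.

Whether rDNA also supplies the mature microRNA is disputed, so test that separately if it matters.

If nothing matches, check for adapter or primer sequence before considering real transcription at that locus.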